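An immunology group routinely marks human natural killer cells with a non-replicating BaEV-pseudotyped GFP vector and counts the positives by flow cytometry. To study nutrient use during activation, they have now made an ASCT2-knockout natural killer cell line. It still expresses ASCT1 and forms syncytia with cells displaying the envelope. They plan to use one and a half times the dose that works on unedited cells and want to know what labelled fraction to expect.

Question 1. Will the extra vector compensate?

Probably not. The usual dose relies on ASCT2, and human ASCT1 alone can mean roughly a thousandfold lower effective titre, leaving under 1% labelled.

Question 2. Do the syncytia show that transduction will work?

No. ASCT1 can support strong fusion while admitting very few particles.

Question 3. What should the group do?

They should choose an ASCT2-independent envelope suited to these cells, or measure several doses on the knockout, subtracting background from receptor-free controls. The estimate comes from limited HEK293T data, so their own measurement decides.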